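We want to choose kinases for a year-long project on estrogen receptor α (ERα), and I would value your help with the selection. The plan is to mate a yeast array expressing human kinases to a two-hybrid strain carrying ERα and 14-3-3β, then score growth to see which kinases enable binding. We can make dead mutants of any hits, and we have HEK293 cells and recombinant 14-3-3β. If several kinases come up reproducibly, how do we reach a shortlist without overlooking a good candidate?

Most people would begin by making the dead mutants and throwing out every hit that still grows. That is fine if you want one easily interpreted lead and can spare the rest, but here it would cost you PAK5. Dead PAK5 supports growth with ERα and 14-3-3β. When overexpressed in HEK293 cells, however, wild-type PAK5 increases both ERα phosphorylation and ERα capture by 14-3-3β, while the dead form does not. PAK5 binds 14-3-3β, so the likely explanation is that it links the two partners in yeast without needing catalysis.

Use the yeast results to set the order of work, and build the shortlist along these lines.

1. Retest each hit beside its dead mutant, and check whether the kinase itself binds 14-3-3β.
2. Start with those that require activity and show no detectable binding to 14-3-3β.
3. Keep every reproducible hit whose dead mutant grows, marked as undetermined. This is the step that protects you from the loss you are worried about.
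4. For a workable classification of both groups, express ERα in HEK293 cells with wild-type kinase, with dead kinase at a matched level, and without added kinase.
5. Immunoprecipitate ERα from each condition, and compare its phosphoprotein staining relative to its total protein staining.
6. In a separate assay, incubate each lysate with immobilized recombinant 14-3-3β and compare the ERα recovered.

Greater recovery with wild type than with the mutant reveals an effect of activity, whatever the plate suggested. Do not expect every retained hit to deliver. CDK17 also supports growth when dead, but its active form gives no detectable rise in ERα phosphorylation in HEK293 cells.

A positive result leaves open whether the kinase acts directly on ERα and whether it does so at endogenous levels, which are good questions for your project. Build the year around the kinases whose active forms raise both phosphorylation and binding.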